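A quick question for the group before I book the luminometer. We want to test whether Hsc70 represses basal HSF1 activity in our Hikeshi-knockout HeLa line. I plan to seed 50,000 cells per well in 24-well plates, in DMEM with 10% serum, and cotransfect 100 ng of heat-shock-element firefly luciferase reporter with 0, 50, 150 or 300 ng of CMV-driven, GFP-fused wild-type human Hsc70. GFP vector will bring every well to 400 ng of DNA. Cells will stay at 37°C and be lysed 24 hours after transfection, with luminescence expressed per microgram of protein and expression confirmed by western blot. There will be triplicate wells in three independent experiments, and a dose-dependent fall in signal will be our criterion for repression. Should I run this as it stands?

A falling signal could reflect unequal DNA loading or promoter competition, but the GFP filler holds DNA constant and, assuming it also uses CMV, balances promoter load. Basal signal could be too low to show repression, although luciferase is sensitive and 100 ng of reporter in HeLa should be adequate. Staying at 37°C is appropriate for a question about basal activity.

The more serious issue is whether the added Hsc70 reaches the place where it would act. Hikeshi is a nuclear import carrier for Hsc70 and Hsp70, and transcriptionally active HSF1 is nuclear. The experiment therefore supplies wild-type Hsc70 to cells lacking one of its import routes. Hikeshi is most prominent during heat stress, so some entry at 37°C may persist, but that cannot be assumed, and a GFP fusion of roughly 100 kDa is too large to diffuse in efficiently. The western blot could show abundant protein while nuclear levels barely change. A flat curve would then be unable to distinguish a lack of repression from a lack of access.

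A fall would also carry some ambiguity. Total protein corrects for cell mass, but not for transfection efficiency or effects on the reporter enzyme. That matters here because firefly luciferase is itself an Hsp70 family client, so changing Hsc70 could alter light output independently of HSF1.

The plan should be amended before booking. Add a matching dose series of GFP-Hsc70 carrying a nuclear localization signal, using the GFP fluorescence to confirm where each version sits. Run parallel wells with a constitutive firefly reporter lacking heat shock elements, and count only a fall specific to the heat shock reporter as repression. It is uncertain how much wild-type Hsc70 will be excluded from the nucleus, but confidence is high that a negative result from the present design would be uninterpretable.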